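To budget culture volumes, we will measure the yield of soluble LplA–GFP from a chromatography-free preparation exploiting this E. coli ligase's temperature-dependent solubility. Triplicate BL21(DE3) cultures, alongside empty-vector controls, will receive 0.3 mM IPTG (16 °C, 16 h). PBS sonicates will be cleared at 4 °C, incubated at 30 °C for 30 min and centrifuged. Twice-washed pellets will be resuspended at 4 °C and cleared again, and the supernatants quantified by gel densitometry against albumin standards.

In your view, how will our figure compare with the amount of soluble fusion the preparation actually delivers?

Let's follow the protein through the tubes and mark where we measure it. We clear the lysate cold, condense the fusion at 30 °C, wash it, redissolve it cold and clear it again. Only then do we sample, so the material on the gel is the product itself.

The handling could certainly cost us protein. Sonication warms the lysate and could condense some fusion before the first spin, while cold washes could dissolve the pellet we mean to keep. Some may also stick to plastic or fail to redissolve. These losses could be large, but all happen before the measurement, so they lower the delivered amount and our figure together. They would mislead us only if we claimed to be measuring total expression.

Next we ask whether the final sample is representative. If the supernatant warms on the bench, the fusion could condense again and settle, and we would pipette too little. That needs appreciable warming and settling, so keeping it on ice and mixing before sampling makes the error small. Once it is heated in SDS, the temperature-dependent behaviour no longer matters.

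Finally, we have the stain. Albumin binds Coomassie somewhat more strongly than many proteins, so we might read low by a few tens of percent, as a rough estimate. That is ordinary calibration error and too small to upset a culture budget. The gel also separates the roughly 65 kDa fusion from free GFP and most contaminants, and the empty-vector lanes reveal any substantial host band at that position.

We should therefore expect our figure to match the soluble fusion actually delivered, within normal densitometry error. With fully denatured samples and bands inside the standards' linear range, we can use milligrams per litre to budget cultures, adding a modest margin and keeping the same lysate concentration and wash temperature when scaling up.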